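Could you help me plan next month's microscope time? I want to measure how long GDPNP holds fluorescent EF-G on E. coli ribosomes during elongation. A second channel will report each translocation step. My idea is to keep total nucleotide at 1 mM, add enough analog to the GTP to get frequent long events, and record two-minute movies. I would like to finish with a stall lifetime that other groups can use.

Plan on several mixtures. With EF-G, a higher GDPNP:GTP ratio can make stalls several times longer as well as more frequent, so one mixture gives a number that others may not be able to use. The likely reason is that bound EF-G slowly loses GDPNP, then takes up and hydrolyzes GTP.

1. Run GDPNP:GTP at 1:9, 1:2 and 3:1, plus GTP alone, all at 1 mM total and identical illumination. The two higher ratios matter most. Expect 1:9 to constrain the lifetime poorly, since rare stalls can merge with the tail of normal release.
2. Measure the bleaching lifetime, because bleaching shortens long dwells and can hide the trend. If dwells approach it, first try dimming until it is about ten times your longest expected dwell.
3. Time release from the translocation step. Analyze visits without a step separately, since they stay short and dilute the slow fraction.
4. Confirm that fluorescence is continuous through each stall. Gaps could mean that one protein has replaced another.
5. Fit each condition by maximum likelihood to p(t) = [(1 − f)/τ₁]exp(−t/τ₁) + (f/τ₂)exp(−t/τ₂), leaving the stall fraction f and stall lifetime τ₂ free. Treat truncated events as censored, using the survival probability (1 − f)exp(−t/τ₁) + f·exp(−t/τ₂) for them.
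6. Check for a fitting artifact at two ratios with plenty of stalls, probably 1:2 and 3:1. Fix the normal-release components from the GTP-only data, then compare a fit with one shared τ₂ against a fit with separate values.

Publish both nucleotide concentrations with every lifetime. If a shared value fits well and is far shorter than the bleaching lifetime, use it within the range you tested. If the lifetime rises with the ratio, report it separately for each mixture and extend your movies to capture the longest stalls.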